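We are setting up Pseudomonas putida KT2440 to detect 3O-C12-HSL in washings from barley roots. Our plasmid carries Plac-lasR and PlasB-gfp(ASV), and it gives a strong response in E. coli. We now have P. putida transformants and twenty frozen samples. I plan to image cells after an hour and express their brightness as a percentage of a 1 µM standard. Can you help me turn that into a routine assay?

First establish that the plasmid supplies working LasR in your new host. Its success in E. coli cannot settle this. In P. aeruginosa, Plac-lasR can be effectively silent, which is why a ΔlasI host retaining chromosomal lasR is preferred there. KT2440 has no native lasR to fall back on. Lac promoters do work in some Pseudomonas constructs and experience is mixed, so test yours.

Give transformants solvent or 1 µM signal for about six hours, with your E. coli sensor as a positive control. If only E. coli responds, drive lasR from a promoter validated in KT2440 and retest.

Next, transfer induced cells to nutrient-free, signal-free buffer and fit F(t) = A·exp(−kt) + background. The half-life, ln(2)/k, can reach about six hours in P. aeruginosa. Anything similar would make your one-hour reading premature. Choose the endpoint by following uninduced cells at low and high doses for at least six hours.

Finally, your standard may not give full induction. Span 1 nM to at least 10 µM logarithmically, verify a plateau, and concentrate further standards around the midpoint, tracking growth throughout.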